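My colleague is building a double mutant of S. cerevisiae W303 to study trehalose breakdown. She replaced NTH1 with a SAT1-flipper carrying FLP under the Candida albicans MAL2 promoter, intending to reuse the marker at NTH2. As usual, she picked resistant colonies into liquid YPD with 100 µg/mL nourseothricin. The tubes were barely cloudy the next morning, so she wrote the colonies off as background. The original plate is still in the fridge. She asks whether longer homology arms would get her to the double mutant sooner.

She should return to that plate before ordering primers, because she may already have her first deletion. Correct transformants with this cassette grow poorly in nourseothricin broth, so her tubes cannot distinguish them from background. The promoter is leaky in S. cerevisiae, and repeated marker loss probably holds the cultures back. That mechanism is untested, and the effect of dose has not been reported, so less drug in the broth is no assured fix. Using none risks accumulating cells that have lost the cassette.

The essential change is to expand the clones on selective agar until she is ready to remove the marker.

1. She should restreak the candidates and the untransformed parent on YPD plates with 10 or 75 µg/mL nourseothricin, choosing a level that suppresses the parent and lets transformants grow well. Colonies usually take two to three days at 28–30 °C.
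2. She should spread a colony from each onto a fresh selective plate, covering about 2 × 2 cm. One to two days is a reasonable guide for growth.
3. She can harvest directly into water for DNA and into 15% glycerol for stocks at −80 °C, which should later be revived on selective plates.
4. PCR across both junctions will show which clones are correct. Flanking primers will reveal any shorter, excised product. She can estimate retention by plating equal volumes and dividing the number of colonies on drug by the number on plain YPD.
5. To free the marker, she should grow a verified clone overnight at 28 °C in YP-maltose without drug, then plate on YP-maltose for three days. Streaking on YPD with and without 10 µg/mL nourseothricin identifies sensitive colonies for PCR confirmation.
6. She can then target NTH2 in a confirmed sensitive clone, again propagating the transformants on agar.

Longer arms are worth considering only if the restreaks and PCR turn up no correct integrant.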